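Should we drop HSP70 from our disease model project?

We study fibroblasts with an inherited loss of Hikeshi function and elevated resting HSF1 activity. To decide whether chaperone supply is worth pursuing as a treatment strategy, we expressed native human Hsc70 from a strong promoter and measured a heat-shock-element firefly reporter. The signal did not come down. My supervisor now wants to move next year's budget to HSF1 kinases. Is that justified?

Not yet, because you have probably not restored chaperone where it is missing. Hikeshi delivers Hsc70 to the nucleus, where most HSF1 resides, and making more cargo does not replace delivery. Meanwhile, surplus cytoplasmic Hsc70 can act on firefly luciferase. If it extends the enzyme's working life, your signal could go up even though the chaperone hypothesis is correct.

Base the budget decision on Hsc70 fused to a classical nuclear localization signal. Run several doses, with native and export-tagged Hsc70 as comparators and Hikeshi re-expression as a positive control. Stain to see where each protein goes. Correct every reporter value by dividing it by the signal from matching wells expressing the same luciferase constitutively, and measure HSPA1A and HSPH1 mRNA.

If nuclear Hsc70 lowers light and mRNA, keep the project and focus on nuclear supply. If it enters the nucleus and does nothing while Hikeshi rescues, other mechanisms deserve attention.

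The enzyme lifetime explanation is plausible but unproven, and fibroblasts may not brighten at all. Your constitutive wells will help reveal any such side effect.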